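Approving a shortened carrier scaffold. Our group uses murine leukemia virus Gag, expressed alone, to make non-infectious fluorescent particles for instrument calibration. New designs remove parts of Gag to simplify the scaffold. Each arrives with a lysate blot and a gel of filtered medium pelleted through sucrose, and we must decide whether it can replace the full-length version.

1. Produce the candidate beside the full-length scaffold and empty vector in our production cells, because assembly may depend on expression context.
2. Using one detection method, calculate 100 × (candidate pellet/lysate) / (full-length pellet/lysate). This measures only pelletable protein. An intense band could come from Gag on membrane debris, with no shells present.
3. Require thin-section electron microscopy for approval, however good the yield, since this establishes whether particles exist. Fix cells from separate transfections at harvest, then survey their membranes, cytoplasm and surroundings.
4. Look for round buds and released shells resembling the full-length control. Extended dense patches alone indicate a likely assembly defect.
5. Image the pellet when gel and sections conflict, because scarce or irregular particles are easily missed. Reject designs showing only aberrant material.
6. Use pelleting for routine yield checks after approval, when the product's identity is known.

The evidence for misleading bands is limited and comes from HIV-1 Gag, so steps 3 to 5 are how we learn whether our scaffolds behave similarly.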